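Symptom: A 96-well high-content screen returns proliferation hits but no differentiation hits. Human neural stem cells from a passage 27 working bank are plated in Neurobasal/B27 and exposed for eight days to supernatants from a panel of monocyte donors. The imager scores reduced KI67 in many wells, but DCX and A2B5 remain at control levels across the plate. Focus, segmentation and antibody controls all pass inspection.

Possible cause: The recipient cultures may be unable to show the effect. Neurobasal/B27 can leave both lineage markers flat while permitting a KI67 drop. At passages 20–30, the A2B5 response can also vanish and the DCX response weaken. Reimaging cannot recover a change that never occurred.

Remedy:

1. Thaw a vial below passage 10. NESTIN, SOX1, SOX2 and sphere formation cannot certify an older bank as responsive.
2. Run a pilot plate in KnockOut DMEM/F-12 with 2% B27, keeping Neurobasal/B27 wells for comparison. Avoid substituting N2, which can be too noisy for screening.
3. Give both sets the same supernatants at 5%, 12.5% and 25% for eight days. Include identically incubated cell-free medium at every dose, plus an established inducer.
4. Repeat independently, test the conditioning × basal medium interaction, and rescreen in a base that responds consistently.

These settings rest on limited work with a single line, so let the pilot decide. Call a supernatant inactive for differentiation only if young cells ignore it across media where the inducer succeeds.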